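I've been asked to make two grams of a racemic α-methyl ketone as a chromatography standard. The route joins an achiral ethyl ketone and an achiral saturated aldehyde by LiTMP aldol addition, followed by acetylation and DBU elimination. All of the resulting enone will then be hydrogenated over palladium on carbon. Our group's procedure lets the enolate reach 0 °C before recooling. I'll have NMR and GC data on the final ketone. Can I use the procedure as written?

That warm enolization would bother me if I needed the E alkene. In the few known examples with complex ethyl ketones, LiTMP and saturated aldehydes, going above −30 °C leaves roughly a quarter Z after elimination, while stopping at −50 °C gives excellent E selectivity.

But my double bond gets hydrogenated. With achiral partners and an achiral catalyst, E and Z both become the same racemic ketone, so comparing their proportions would change nothing I do. I'll follow the group's procedure, confirm that reduction is complete, and judge the route on yield and purity.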